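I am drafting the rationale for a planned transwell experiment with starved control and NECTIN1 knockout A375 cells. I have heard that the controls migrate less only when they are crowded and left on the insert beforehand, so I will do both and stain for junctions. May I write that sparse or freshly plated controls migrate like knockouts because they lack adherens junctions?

Your waiting period changes several things together. Besides forming junctions, cells can recover from dissociation, attach and deposit matrix. Staining will show whether junctions accompany the lower migration, but it will not isolate them as the cause, so your sentence needs a "probably".

You can state firmly that starvation induces adherens junctions in control A375 cells and not in NECTIN1-deficient ones, that junctions require contact, and that insulin and IGF1 suppress their formation. You can be equally direct about the effect of seeding on migration.

For the methods, specify 40,000 cells per 6.5 mm insert, 12 hours of settling without serum, insulin or IGF1, and 6 hours of migration toward serum. Assess junctions, viability and early crossing on parallel inserts at transfer.

For the rationale, use this wording: "Serum-starved A375 controls migrate about as much as NECTIN1 knockouts when plated sparsely or exposed to a gradient immediately, probably because they lack adherens junctions. We will therefore use dense, settled cultures, in which controls migrate less than knockouts."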